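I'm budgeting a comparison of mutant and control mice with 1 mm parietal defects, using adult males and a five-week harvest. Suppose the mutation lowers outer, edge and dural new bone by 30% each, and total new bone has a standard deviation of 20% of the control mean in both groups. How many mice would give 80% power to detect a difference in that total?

A total over several sites can upset a power calculation, because unresponsive parts make a local effect look small. In mouse cortex, similarly, only some neurons fall short of their summed responses when light and touch are combined, so averaging all cells understates their shortfall. The skull equivalent is an SMA-CreERT2 knockout, which largely spares the dural 60% of new bone and can go unnoticed on pooled microCT.

On your assumptions, though, there is no unresponsive site. Taking 30% from every compartment takes 30% from their sum, whatever their shares.

Use the standard two-group calculation on total new bone. Your standardised difference is 30 divided by 20, or 1.5, so a two-sided t test at the 5% level needs about nine mice per genotype.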